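Ten minutes into an assay, I read, the trace from a refolding enzyme can still be bending upward. A helper protein keeps rebinding the subunits and postpones their assembly, so the initial slope writes off good enzyme. More generally, a measuring window suited to prompt samples turns delay into apparent loss.

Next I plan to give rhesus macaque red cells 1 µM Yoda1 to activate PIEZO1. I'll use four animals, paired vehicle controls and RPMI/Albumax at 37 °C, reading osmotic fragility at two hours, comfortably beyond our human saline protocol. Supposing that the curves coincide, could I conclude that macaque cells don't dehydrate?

My two-hour sample corresponds to the initial slope, and the medium may be the brake, though by another mechanism. I could invent a species difference. And unlike an enzyme trace, one fragility reading has no upward bend to warn me.

Human cells would look negative too. They respond to this dose within 30 minutes in saline with 2 mM calcium, but need about 6 hours in RPMI/Albumax, probably for want of calcium. For macaques that's only a suspicion, so I'll collect pairs at 0.5, 3, 6 and 24 hours. I'll also treat both species for 30 minutes in the calcium saline, with the human cells as positive control, before interpreting any overlap.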